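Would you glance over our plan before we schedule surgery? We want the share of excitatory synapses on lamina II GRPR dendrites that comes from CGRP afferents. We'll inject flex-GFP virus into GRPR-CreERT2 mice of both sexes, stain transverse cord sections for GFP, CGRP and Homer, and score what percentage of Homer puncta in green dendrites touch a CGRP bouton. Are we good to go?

Think about where your denominator comes from. It contains only what one antibody reveals in one kind of neuron. Markers aren't equally sensitive in all cells, and a partial sample gives the right percentage only if the missing members resemble the visible ones.

You would have such a sample. Many synapses on mouse GRPR cells show hardly any Homer, although those around them stain strongly and the cells aren't short of Homer1 mRNA. The reason hasn't been found. If CGRP synapses are disproportionately faint, you'll understate their share, and if other inputs are, you'll overstate it.

So build the denominator from Cre-dependent PSD95-tagRFP. Mix that virus with your GFP vector at about 5 × 10⁹ genome copies per 300 nl, give tamoxifen on day four or five, and perfuse around day 18. Hide CGRP while choosing tagged puncta in dendrites expressing both constructs. Where dendrites are crowded, take one per 3 µm grid square by a fixed rule, at least 100 per region. Then uncover CGRP and score the contacts.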